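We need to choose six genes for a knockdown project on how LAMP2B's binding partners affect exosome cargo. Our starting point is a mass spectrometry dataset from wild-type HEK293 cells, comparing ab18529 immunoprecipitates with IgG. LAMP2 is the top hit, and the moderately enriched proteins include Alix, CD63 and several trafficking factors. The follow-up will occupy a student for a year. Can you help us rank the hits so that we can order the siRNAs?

A dataset like yours records everything the antibody captured, together with whatever was attached. With ab18529, that can include a substantial amount of LAMP2A, whose associates include Alix and CD63. These would be enriched over IgG just as true LAMP2B partners are. Your top hit does not resolve the matter, since luminal LAMP2 peptides are common to all isoforms. Ranking by enrichment could therefore send your student after the wrong isoform's partners.

I would hold the order and work through these steps.

1. Prepare lysate in 0.5% NP-40 and give equal shares to ab18529, the LAMP2A antibody ab18528, a pan-LAMP2 antibody and matched IgG. Wash in 0.15% NP-40.
2. Immunoblot each eluate for LAMP2A, LAMP2B, CD63, Alix and your leading hits. Finding LAMP2A in the ab18529 sample means that your dataset should be considered mixed. Do not skip this, because the cross-reactivity is documented only qualitatively, in a single human line.
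3. For both isoform pulldowns, divide each hit's signal by the LAMP2A signal, using unsaturated bands from the same blots. Move hits with similar ratios down your ranking. Use this only for triage, as antibodies against the tails may dislodge partners.
4. If capture is mixed, disrupt exon 9A and redo the ab18529 pulldown in the resulting LAMP2A-null cells. Check that their input retains LAMP2B and the hits. This experiment should carry the most weight in your choice.
5. Pick your genes from hits that remain without LAMP2A and drop out in LAMP2B-null cells. Those lost with LAMP2A depend on that isoform.

If you cannot make knockouts, rerun the mass spectrometry with an anti-LAMP2A pulldown in parallel. Proteins favoring ab18529 become provisional candidates, while shared proteins stay unassigned. Some shared proteins may bind LAMP2B too, but these data cannot establish it.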